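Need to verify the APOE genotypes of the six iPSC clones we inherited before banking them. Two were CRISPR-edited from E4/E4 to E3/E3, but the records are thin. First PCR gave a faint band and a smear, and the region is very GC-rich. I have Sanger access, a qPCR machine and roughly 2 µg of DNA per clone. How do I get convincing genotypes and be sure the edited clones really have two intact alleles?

Use Sanger sequencing for the genotype and qPCR for copy number, because a clean E3 trace can also come from one edited allele opposite a deletion.

1. Amplify 300 to 500 bp spanning rs429358 and rs7412 from 20 ng DNA, using a GC-tolerant polymerase with its enhancer, or 5% DMSO or 1 M betaine. Denature at 98°C and try a 60 to 70°C annealing gradient on spare DNA. If it still smears, redesign the primers.
2. Sequence both strands with the facility's GC-rich protocol. E3 is T at rs429358 and C at rs7412, E4 is C at both, and E2 is T at both. TaqMan SNP assays are a good fallback.
3. Run copy-number qPCR at the edit site against RNase P, with 10 to 20 ng in quadruplicate and the unedited parent as calibrator. Keep primers and probe off edited bases, including any silent changes. Half the parental signal indicates a lost allele.
4. Amplify 5 to 10 kb across the site to look for deletions and insertions, and sequence nearby SNPs that are heterozygous in the parent. Retained heterozygosity argues against copy-neutral allele loss, which qPCR misses.

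This should use under 1 µg per clone. Before banking, add STR profiling, mycoplasma testing and a SNP array, which also helps if nearby SNPs are uninformative.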